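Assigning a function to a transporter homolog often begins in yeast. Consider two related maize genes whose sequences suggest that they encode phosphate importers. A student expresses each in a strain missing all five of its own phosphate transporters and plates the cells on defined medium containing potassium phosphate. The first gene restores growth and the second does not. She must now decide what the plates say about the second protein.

Test the second gene both with and without 1 mM glycerol-3-phosphate (G3P) before judging it. Growth on inorganic phosphate alone requires one protein to deliver all the phosphorus a cell needs, so a slow importer and an inactive one can look alike. G3P keeps the mutant growing, allowing modest uptake to register as extra growth.

Raise the cells in selective medium containing 1 mM G3P, wash them, and deprive them of phosphorus for four hours. Spot serial dilutions on duplicate sets of glucose plates spanning 0, 0.1, 1 and 10 mM phosphate, with G3P added to one set after cooling. Examine that set after about three days at 28°C, and give the other up to six.

The empty-vector strain also uses G3P and serves as the baseline on each plate. Growth above this baseline points to weak transport only if the difference depends on phosphate. Because the evidence for supplementation is limited and the dose unoptimized, confirm by radiolabeled uptake. Even then, the protein's role in maize remains a separate question.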